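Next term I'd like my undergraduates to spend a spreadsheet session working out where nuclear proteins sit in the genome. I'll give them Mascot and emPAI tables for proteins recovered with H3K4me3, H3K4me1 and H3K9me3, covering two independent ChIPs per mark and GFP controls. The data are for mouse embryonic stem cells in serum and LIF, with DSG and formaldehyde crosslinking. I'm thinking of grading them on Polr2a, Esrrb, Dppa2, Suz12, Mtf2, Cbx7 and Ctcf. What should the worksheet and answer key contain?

Give the class ChIP-seq tracks as well, or your key may reward a wrong answer. Suz12 and Mtf2 are subunits of PRC2, which occupies promoters but can finish just ahead with H3K4me1 in such tables. Students who simply pick the biggest number would then put it at enhancers.

Set these tasks.

1. Average the pair of emPAI values for each mark.
2. Delete cytoskeletal and cytoplasmic proteins, along with any that never reach a Mascot score of 50 in a mark ChIP.
3. Keep a row only if its biggest average is at least 5 times each GFP control and at least 3 times one or more of the other marks.
4. Pencil in promoter, enhancer or heterochromatin according to whether H3K4me3, H3K4me1 or H3K9me3 is biggest.
5. Colour every Polycomb row. Among your seven, those are Suz12, Mtf2 and the PRC1 subunit Cbx7.
6. Add columns dividing H3K4me3 by H3K4me1 for each replicate. Compare PRC2 with Polr2a and Esrrb, the promoter and enhancer standards. If the standards look the same, the right response is that the pulldowns need troubleshooting.
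7. Find any pencilled answers that the tracks contradict, and use their margins as a first guide to what is too close to call. There is no official number to memorise.
8. Ink in PRC2 as promoter-bound if H3K4me3 wins comfortably. If the marks are about even or H3K4me1 wins, answer from ChIP-seq, or withhold the enhancer answer if no track is available.
9. Ink in other comfortable wins, and call the remaining close results ambiguous unless a track decides them.

In the key, expect promoters for Polr2a and Dppa2 and enhancers for Esrrb. Cbx7 and Ctcf tend to scrape a promoter call, but their ChIP-seq signals follow both marks about equally, so accept "ambiguous". Give no credit for arguing that Suz12 and Mtf2 confirm each other, since they share a complex. Award full marks for placing both at promoters and citing the tracks.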